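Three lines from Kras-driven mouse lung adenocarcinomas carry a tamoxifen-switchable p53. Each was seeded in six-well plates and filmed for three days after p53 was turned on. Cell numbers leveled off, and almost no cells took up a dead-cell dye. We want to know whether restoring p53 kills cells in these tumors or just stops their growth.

Observed death depends on both p53 activity and whether the surroundings permit p53-driven apoptosis. Such cells can merely arrest on plastic, yet arrest and die in Matrigel, as in tumors. A negative plate result therefore cannot exclude tumor killing.

It follows that death should be measured in Matrigel-embedded colonies, with monolayers alongside. After 72 hours of induction, stain intact cultures and calculate dead / (live + dead). Infer apoptosis if this fraction and cleaved caspase-3 both exceed vehicle within that format. Findings differ between laboratories, so test the format dependence in your lines.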